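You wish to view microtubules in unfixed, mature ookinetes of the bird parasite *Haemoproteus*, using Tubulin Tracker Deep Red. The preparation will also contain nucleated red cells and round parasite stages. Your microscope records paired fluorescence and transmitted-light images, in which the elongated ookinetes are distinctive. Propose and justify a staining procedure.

Model answer: Signal from host cells is the obvious concern, but the paired images identify ookinetes independently. The harder issue is that the probe must penetrate an intact cell of unknown permeability. Whatever a reagent fails to reach goes underreported. In bacterial protein purification, for example, wall-digesting enzyme can work better after cells are broken, probably because some wall was previously shielded.

An ookinete that shields its microtubules would wrongly appear to have few. In the related *Plasmodium berghei*, this dye stains 4-hour zygotes directly but can be shut out of 24-hour ookinetes. Results are mixed between laboratories, and exclusion in *Haemoproteus* is a possibility to test.

I would therefore divide the sample. One portion would receive the *P. berghei* treatment of 250 µg/mL lysophosphatidylcholine for 2 minutes, then a wash. Both would be stained at 1:2000 for 45 minutes. If access is the obstacle, treatment should reveal peripheral staining, though probably in only some cells. I would adopt the mildest effective exposure that preserves shape, and verify apparent absences by fixed-cell immunofluorescence.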